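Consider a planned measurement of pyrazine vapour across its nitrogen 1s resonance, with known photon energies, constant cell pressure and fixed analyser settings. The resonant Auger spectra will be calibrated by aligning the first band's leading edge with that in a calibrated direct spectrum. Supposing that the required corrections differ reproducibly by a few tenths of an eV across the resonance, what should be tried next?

Aligning edges assumes that the band behind the edge keeps its shape. Wherever nuclei can move before emission, vibrational intensities may change, taking the apparent onset with them.

Pyrazine's core-excited state may be draining intensity from the origin. The onset would then represent excited levels, and aligning it would overestimate kinetic energies. To test this suspicion, plot the corrections against photon energy. Variation that follows the absorption profile points to a moving reference.

Next, look for the band with the most constant envelope, regardless of its sharpness. Overlay each isolated one-hole band on the direct spectrum at equal resolution and at every photon energy. Assign the best-preserved peak its own direct binding energy and recalculate the corrections, which should now stop tracking the absorption. If no band holds its shape, calibrate with a reference gas or off-resonance spectra at identical analyser settings.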